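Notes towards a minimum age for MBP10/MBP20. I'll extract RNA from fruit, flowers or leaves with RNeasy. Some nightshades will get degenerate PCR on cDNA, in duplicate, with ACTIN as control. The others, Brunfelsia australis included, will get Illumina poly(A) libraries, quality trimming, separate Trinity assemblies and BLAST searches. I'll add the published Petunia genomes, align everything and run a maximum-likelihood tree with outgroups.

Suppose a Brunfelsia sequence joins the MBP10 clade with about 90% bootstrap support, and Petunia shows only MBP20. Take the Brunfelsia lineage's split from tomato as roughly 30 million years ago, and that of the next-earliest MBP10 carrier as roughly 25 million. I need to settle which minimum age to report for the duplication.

A duplication must predate the split between any two species that both inherited one of its products. The older date rests on one Brunfelsia sequence, so could that be an artefact or a contaminant? Random assembly errors would not supply the shared substitutions that place it with MBP10, and a chimera would tend to weaken its support. Separate assemblies also prevent the assembler from mixing species. Physical contamination from another nightshade would give a near copy of the donor's sequence, which should be conspicuous in the alignment and tree I am already making. Nothing here suggests that, so I accept the placement at about 90% support.

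Petunia does not contradict this. It belongs to the same branch of the family as Brunfelsia, so its lack of MBP10 is readily explained by loss or a gap in the assemblies. The 25-million-year split gives a valid but less informative bound, and the duplication could be considerably older than either date.

I will report a minimum age of roughly 30 million years, based on the Brunfelsia–tomato split.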